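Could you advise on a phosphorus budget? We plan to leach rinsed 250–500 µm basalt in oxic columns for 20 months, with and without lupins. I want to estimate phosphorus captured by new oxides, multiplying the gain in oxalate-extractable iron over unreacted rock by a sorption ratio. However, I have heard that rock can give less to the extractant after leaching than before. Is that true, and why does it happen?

Yes. Such basalt yields less after leaching even when rinsed beforehand, so your calculation could give negative phosphorus capture. Weathering might consume fines and reactive surfaces created by grinding, or existing glass, carbonate or older weathering products might leach, age or become coated.

Extract triplicates with reagent blanks at the outset, after several months and at harvest. If yields drop, start by trying lupin columns against equally leached, replicated unplanted ones, which gives relative effects only. Report oxalate-extractable iron and phosphorus, and do not convert them into capture by new oxides.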